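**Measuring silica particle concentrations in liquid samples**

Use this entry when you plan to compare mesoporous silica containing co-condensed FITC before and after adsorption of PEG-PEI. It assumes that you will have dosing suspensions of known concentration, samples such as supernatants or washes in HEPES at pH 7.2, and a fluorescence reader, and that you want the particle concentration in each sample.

1. Record each formulation's peak emission at 1 mg/ml in 25 mM HEPES, pH 7.2, with 488 nm excitation. Expect coating to reduce brightness about 5 to 20 times, which is why bare standards seriously underestimate coated material.
2. Make a dilution series from every dosing suspension in the sample medium. This is the essential step, as it accounts for brightness whatever causes the drop. Never reuse another formulation's correction, because equal polymer loadings can give severalfold differences in dimming.
3. Mix nine volumes of each sample, standard and blank with one volume of 10 M NaOH. This brings them all to 1 M with the same dilution.
4. Rock overnight so that the silica dissolves. Retain every standard series, since equal bare and coated signals after digestion have not been demonstrated.
5. Read the whole set together at 490 nm excitation and 520 nm emission, so that samples and standards share instrument conditions.
6. Report concentration as (signal − blank)/slope, taking the slope from the formulation that the sample received.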